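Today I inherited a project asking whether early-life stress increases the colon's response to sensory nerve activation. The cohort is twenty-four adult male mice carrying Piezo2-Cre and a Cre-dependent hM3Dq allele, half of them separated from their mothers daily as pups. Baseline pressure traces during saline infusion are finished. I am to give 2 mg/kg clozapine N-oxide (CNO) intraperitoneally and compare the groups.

This genotype makes me check the animal list before drawing up anything. When hM3Dq is expressed across the Piezo2 lineage in females, ordinary CNO doses are lethal, and neither reduced nor intrathecal dosing has offered a workable alternative. For them, I would need expression restricted to colonic afferents.

Every mouse here is male, though. Males of this cross tolerate 1–3 mg/kg intraperitoneally, so the planned dose is appropriate and I have no reason to add viral surgery and a two-month wait.

I'll weigh each animal and prepare CNO at 0.2 mg/mL, giving 10 mL/kg, or 0.25 mL for a 25 g mouse. Each will receive CNO and vehicle on separate days in balanced order. I'll keep up routine welfare observations and record at a fixed time within one to two hours, using the baseline infusion settings.

With the traces coded, I'll calculate each mouse's amplitude difference between CNO and vehicle, then compare stressed and unstressed groups, accounting for litter. I'll report the conclusion as applying to males. The experiment can go ahead as written.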